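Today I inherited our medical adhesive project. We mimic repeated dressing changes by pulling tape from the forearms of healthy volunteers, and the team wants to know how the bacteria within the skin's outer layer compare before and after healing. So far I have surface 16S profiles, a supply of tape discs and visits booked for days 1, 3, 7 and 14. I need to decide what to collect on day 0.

These profiles come from whatever DNA a swab lifts off the exposed layer, plus background from handling and reagents. Each strip leaves fewer bacteria, until background dominates. If I use the finished wound as my reference, I could be measuring distance from contamination.

For upper buttock skin, the signal disappears around 15 strips, which puts the deep reference near 10 and the injury at 15. Findings differ among labs, and forearms need their own calibration anyway. I will run 16S qPCR at 0, 5, 10 and 15 strips and keep the deepest level that consistently beats air-exposed blanks.

If those counts hold, one arm gets three separate 2 cm² patches, swabbed once after 0, 5 or 10 strips. The other gets four unswabbed 15-strip wounds, one for each visit, so sampling cannot disturb a later time point.

I will then plot weighted UniFrac to each volunteer's own surface and deep references. Using only the surface could hide a return toward the deeper community.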